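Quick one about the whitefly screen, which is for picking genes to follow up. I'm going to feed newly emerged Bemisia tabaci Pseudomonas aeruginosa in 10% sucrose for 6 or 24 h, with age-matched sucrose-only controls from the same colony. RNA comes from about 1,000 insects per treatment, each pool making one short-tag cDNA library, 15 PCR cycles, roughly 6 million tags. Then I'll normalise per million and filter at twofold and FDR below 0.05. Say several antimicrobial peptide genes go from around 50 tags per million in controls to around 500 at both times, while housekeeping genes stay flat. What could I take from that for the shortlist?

With one library per treatment you can't estimate variation between pools, so the FDR will be optimistic. Could chance give you this pattern, though? You'd be comparing about 300 tags with 3,000, where counting error is roughly 6% or less. Pooling 1,000 insects averages out individual differences, tag-specific PCR bias should largely cancel between libraries, and flat housekeeping genes argue against a scaling error. Several related genes rising tenfold at both times is very unlikely to be noise, and your follow-up on independent feedings will supply the replication. Put those antimicrobial peptide genes at the top of the shortlist, as strong candidates for roughly tenfold induction at both 6 and 24 h.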